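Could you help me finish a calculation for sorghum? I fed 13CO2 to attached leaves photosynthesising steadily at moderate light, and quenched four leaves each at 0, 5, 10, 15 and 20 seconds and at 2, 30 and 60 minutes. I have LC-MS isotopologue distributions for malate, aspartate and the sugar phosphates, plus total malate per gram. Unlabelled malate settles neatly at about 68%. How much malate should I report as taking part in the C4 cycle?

Treat the 32% that labelled as an upper bound. Even a neat plateau can include non-photosynthetic malate that picks up label over minutes. Aspartate gives you a clock for the fast pool, because it comes from the same oxaloacetate and nearly all of it is active.

1. Confirm that unlabelled aspartate (m0) falls in one phase, to below about 10–20% by two minutes.
2. Plot malate m0 (%) against aspartate m0 (%), with one point per leaf, using only 0–20 s.
3. Fit y = a + bx. The intercept is the malate still unlabelled when aspartate is extrapolated to complete labelling.
4. Report 100 − a as the active percentage, with its confidence interval. Multiply total malate by (100 − a)/100 for the amount.

This assumes that active malate and aspartate label at similar rates. Slower malate turnover makes the estimate too low, and much inactive aspartate makes it too high. Evidence on the gap from the plateau is mixed. It can be twofold or more but may be small, so compare both estimates in your sorghum.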